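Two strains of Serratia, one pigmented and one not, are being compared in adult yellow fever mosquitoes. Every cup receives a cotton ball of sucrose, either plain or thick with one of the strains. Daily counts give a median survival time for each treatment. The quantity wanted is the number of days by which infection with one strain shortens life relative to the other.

Let M be median survival when clean water is available, and W the days lost when it is not. A cup with one feeder yields M − W. For strains A and B, the observed gap is therefore:

(M_B − M_A) − (W_B − W_A).

This equals the desired gap only if both losses match. They need not. With a fast killer A, W may be a few days, while with a mild B it may approach two weeks, erasing much of the difference. These magnitudes are tentative and are not established at low doses. Subtracting the control removes neither loss, since plain sucrose already provides clean water.

M must therefore be measured directly. Give cups of every treatment a separate, continuously available sterile water feeder, and run same-cohort cups without one. Then W = median with water − median without. Test whether W differs through a strain-by-water interaction in a survival model accounting for cup and cohort, and report both gaps.

Finally, W can include changed exposure, so count gut bacteria early and later. Similar loads point to water stress, while lower loads leave reduced intake or clearance possible.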